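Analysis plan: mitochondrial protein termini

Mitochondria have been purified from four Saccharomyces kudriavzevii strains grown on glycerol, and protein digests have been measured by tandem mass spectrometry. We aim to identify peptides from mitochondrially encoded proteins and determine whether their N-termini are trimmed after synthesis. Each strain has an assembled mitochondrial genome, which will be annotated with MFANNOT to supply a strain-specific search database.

The natural first choice would be to search proteins exported under table 3. However, that setting lets MFANNOT initiate at upstream AUA codons, which are not established starts in these mitochondria. The resulting extensions could make an intact N-terminus appear trimmed.

We will therefore define gene boundaries with `-g 4`, which leaves stop codons unchanged, then concatenate the exons and translate them independently with table 3. The program's table 4 proteins will be excluded, because misreading CUN as leucine and AUA as isoleucine would give incorrect peptide masses. Exported annotations will specify table 3, and any public entries will be curated likewise before inclusion.

Before searching, we will check core genes for an initial AUG, compare their lengths and N-termini with curated homologs, and review introns, truncations and readthroughs. Trimming will be scored against these verified starts. Our preference for AUG reflects the absence of demonstrated AUA initiation, so convincing direct evidence of another start will take precedence.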